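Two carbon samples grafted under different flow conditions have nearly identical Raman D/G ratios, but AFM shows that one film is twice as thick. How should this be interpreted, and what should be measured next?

Most likely the samples have a similar density of bonds to the carbon, but one has more material on top. D/G mainly reports sp3 defects in the substrate, so aryl groups attaching to already grafted groups add thickness with little change in the ratio. The extra material could also be merely adsorbed, or the AFM difference could be an artefact.

I would check in this order:

1. Rinse and briefly sonicate both samples in a good solvent, such as acetonitrile, then remeasure. If the thicknesses converge, the excess was loosely held. A surviving difference supports multilayer growth.
2. Repeat the AFM scratches at three or more matched positions with the same tip and force. Scratch a blank too, to confirm that you aren't digging into the carbon.
3. Map Raman at those positions and subtract the blank's D/G. On glassy carbon or other disordered substrates, the native D band can swamp the grafting signal, making equal ratios uninformative.
4. Use XPS if the difference persists. Stronger substrate attenuation and more signal from a marker element indicate more material, while similar signals suggest a more porous or swollen film.

Without XPS, integrating the voltammetric peak of an electroactive group, if the film has one, gives a useful comparison of coverage. Until then, report thickness and D/G as separate measurements.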